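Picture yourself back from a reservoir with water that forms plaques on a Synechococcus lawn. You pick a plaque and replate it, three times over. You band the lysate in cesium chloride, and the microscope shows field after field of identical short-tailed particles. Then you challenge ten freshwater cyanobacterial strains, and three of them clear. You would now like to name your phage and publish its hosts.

Before you name anything, ask which of those steps counted genomes. The gradient sorted by density. The microscope showed size and shape. Plaque picking assumed that different phages go their separate ways. But two phages with quite different genomes can look the same, pass through all of that together, and appear together again in a single plaque. The evidence is too slim to tell us how often, or why. If it has happened to you, your three hosts might be divided between two viruses.

So for now, say that the stock cleared three strains. Then treat that very stock with nuclease, extract the particle DNA, sequence deeply and assemble all the clean reads de novo. Look at every viral contig and at the reads left over. Does one genome account for essentially all the viral reads? Then you have one phage, as far as you can detect.

Do you see two circles, each with its own terminase, portal and capsid genes? Then design primers for each and test lysates from several new plaques. Grow and resequence any with a single marker. If the markers never part, report co-occurring phages, and use genome-specific quantitative PCR to learn which multiplies on each strain.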